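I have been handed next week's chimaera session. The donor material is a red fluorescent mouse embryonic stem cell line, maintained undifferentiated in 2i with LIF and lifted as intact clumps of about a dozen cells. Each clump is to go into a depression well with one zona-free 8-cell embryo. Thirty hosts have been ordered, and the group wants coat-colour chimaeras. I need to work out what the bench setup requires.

Does it matter which side of a clump meets the embryo? It would with an intact E4.5 inner cell mass, whose primitive endoderm must face the blastomeres or it will remain outside, displacing trophectoderm. My clumps are undifferentiated stem cells kept in 2i, so they have no endoderm layer and any side will serve. I will place one against each host in the ordinary way, check that they touch, and culture them overnight. The following day I will transfer the well-integrated embryos to pseudopregnant females.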